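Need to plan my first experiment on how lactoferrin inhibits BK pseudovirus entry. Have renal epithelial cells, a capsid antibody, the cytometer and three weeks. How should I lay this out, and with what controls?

Start by finding when lactoferrin acts and whether it targets the virus or the cells. My bet is attachment, so pair a time-of-addition experiment with a binding assay.

In week one, titrate the pseudovirus to give 10 to 20% positive cells at 72 hours, assuming a fluorescent reporter. Then test threefold lactoferrin dilutions from 1 mg/mL to about 1 µg/mL, with a viability dye and cell counts. Titrate the capsid antibody alongside, since binding usually needs much more virus than transduction does.

In week two, use a nontoxic dose giving about 90% inhibition. Bind virus for an hour at 4°C, wash and warm. Compare lactoferrin on cells for an hour and washed off, preincubated with concentrated virus and diluted to an inactive level, present only during binding, and added 0, 2, 6 or 24 hours after warming. Include it throughout as your reference. Activity at 24 hours suggests an effect beyond entry.

For binding, detach cells with EDTA, add virus with or without lactoferrin, stain cold without permeabilizing, and read median fluorescence. Also measure total cell-associated capsid in fixed, permeabilized cells after 30 and 90 minutes at 37°C, because cold binding can miss effects at the infection temperature.

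Run triplicate wells with no virus, vehicle, matched BSA and an isotype stain. Neuraminidase-treated cells make a good positive control because BK needs sialylated gangliosides. Add lactoferrin just before staining virus-bound cells to check that it doesn't mask the antibody's epitope.

Keep week three for two independent repeats of the informative conditions. If binding is normal, compare surface with total capsid after warming to assess uptake. If staining is too weak, use qPCR for the reporter plasmid with a nuclease-treated stock.

Use one low-endotoxin lactoferrin lot and record its species and iron saturation, since both can affect activity. Expand the cells now and keep passage and confluence consistent, particularly if they're primary.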